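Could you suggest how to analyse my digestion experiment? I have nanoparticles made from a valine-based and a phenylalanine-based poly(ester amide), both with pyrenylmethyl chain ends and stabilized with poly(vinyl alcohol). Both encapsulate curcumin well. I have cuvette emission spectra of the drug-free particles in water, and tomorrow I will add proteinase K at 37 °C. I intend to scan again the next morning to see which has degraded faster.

Scan every few minutes at first, then regularly until the signal settles. Excite at 339 nm and calculate R = I(387 nm)/I(376 nm). Although your particles carry curcumin well, expect a water-like start near 0.61 and a rise to about 0.67–0.69 as they degrade. Subtract each intact baseline and check that enzyme-free controls stay flat. Rank the polymers by how soon R peaks. It can then slip back toward 0.65, so next-morning readings could hide or reverse the order. The peak comes before degradation finishes, and the decline is not recovery.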